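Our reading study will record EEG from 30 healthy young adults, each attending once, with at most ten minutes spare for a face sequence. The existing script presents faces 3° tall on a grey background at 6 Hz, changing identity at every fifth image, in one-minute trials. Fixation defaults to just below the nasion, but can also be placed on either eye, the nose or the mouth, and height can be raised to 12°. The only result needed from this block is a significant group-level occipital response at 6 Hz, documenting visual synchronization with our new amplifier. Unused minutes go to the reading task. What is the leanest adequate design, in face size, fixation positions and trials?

The response I need is the one at 6 Hz, driven by every image appearing against grey. The identity response at 1.2 Hz is smaller and more dependent on how the face is viewed, but nothing here requires it. Reasons for comparing eye, nose and mouth fixation therefore have little bearing on this block.

If a minimal version failed, my likeliest mistake would be assuming that a 3° face drives enough cortex. It covers a sixteenth of the area of a 12° face, and individual cortical folding can weaken the signal reaching the scalp. Yet those central degrees have a disproportionately large representation at the occipital pole, and each onset changes local contrast there. Larger faces would probably raise the amplitude, but small ones should be ample for detection. Shifting fixation would mostly redistribute stimulation across the visual field and alter the topography, while the default already keeps the face central.

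Then I wonder whether one minute is too little. It contains 360 cycles and gives frequency bins about 0.017 Hz wide, concentrating the locked response while spreading background activity across many bins. Spontaneous theta and alpha are too broad to imitate that peak against its neighbours. With 30 people, a standardised effect of about 0.7 already gives better than 95% power, and I expect considerably more. A few blinks, weak responders or even lost recordings would not threaten the group result. Repeats would improve individual estimates, which I don't need, at the expense of reading time.

I'll use the existing 3° faces, with the default fixation just below the nasion, for one 60-second trial per participant. I am very confident this will give a significant group-level occipital response at 6 Hz. The remaining nine minutes or so go to reading.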